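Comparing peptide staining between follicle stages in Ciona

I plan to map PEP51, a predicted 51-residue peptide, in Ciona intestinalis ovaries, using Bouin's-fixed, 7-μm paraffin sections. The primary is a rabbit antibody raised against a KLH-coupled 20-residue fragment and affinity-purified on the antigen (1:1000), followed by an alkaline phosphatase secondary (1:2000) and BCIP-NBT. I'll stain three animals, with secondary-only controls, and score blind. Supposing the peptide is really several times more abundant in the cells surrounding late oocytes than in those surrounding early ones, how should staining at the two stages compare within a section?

I'm applying a method worked out largely on mammalian tissue to a marine invertebrate, so I should check what it assumes. It needs the antigen to stay in place, the tissue to make little colour by itself, and the antibody to bind selectively. Bouin's is a well-established fixative for small peptides, and both stages share the same processing within a section, so I see no particular reason for retention to differ severalfold.

Could the primary stick to something else? Antibodies against KLH can recognise invertebrate glycans, and yolk and egg coats can be sticky. The secondary-only control wouldn't reveal either. But affinity purification on the peptide should remove most carrier antibodies, and 1:1000 dilution further limits weak binding. To erase or reverse a severalfold difference, the residual background would have to rival the true signal in the surrounding cells themselves. That seems unlikely, although peptide preabsorption would be a useful supporting check when assigning the stain to PEP51.

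I also wonder about endogenous alkaline phosphatase, or reducing substances in ascidian cells acting on NBT. Acid fixation, solvents and hot paraffin should remove most such activity, and anything remaining would appear in my secondary-only sections.

So I expect clearly stronger blue-purple staining in the cells surrounding late oocytes, with weaker or undetectable staining around early ones in the same section. I'd stop development before the late follicles saturate and score intensity within the cells. The direction should hold, but the enzymatic precipitate won't give me an exact fold difference.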